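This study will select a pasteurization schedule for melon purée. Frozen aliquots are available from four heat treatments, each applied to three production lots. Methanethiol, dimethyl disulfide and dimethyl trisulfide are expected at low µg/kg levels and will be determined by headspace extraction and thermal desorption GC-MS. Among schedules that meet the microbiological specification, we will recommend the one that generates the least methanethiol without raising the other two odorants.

Sampling. The ranking depends on recovering the thiol. Steel-cored probes, including carbon-containing versions, can miss it altogether and may overstate polysulfides, so a poor schedule could appear thiol-free. We will therefore pair a thin-film SPME device with one glass-jacketed PDMS stir bar. Both will be conditioned and hung at a fixed depth above 3 g of purée plus internal standard in a sealed 20 mL vial. After 150 minutes at 40 °C without stirring, they will be desorbed splitless in a single tube at 240 °C.

Validation. Because findings differ among laboratories, the analyst will first confirm detection in melon near 10 µg/kg. This spike will contain methanethiol only, since a mixture would conceal conversion to disulfide or trisulfide. Any increase in either will be investigated before ranking.

Decision. Concentrations will come from matrix calibration. The quantitation limit will be 10σ/S, with σ the standard deviation of the lowest standard's response and S the slope. Values under 5 µg/kg will require verification by spiking. Schedules will be compared within lots, and those below the limit will remain unranked against each other.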